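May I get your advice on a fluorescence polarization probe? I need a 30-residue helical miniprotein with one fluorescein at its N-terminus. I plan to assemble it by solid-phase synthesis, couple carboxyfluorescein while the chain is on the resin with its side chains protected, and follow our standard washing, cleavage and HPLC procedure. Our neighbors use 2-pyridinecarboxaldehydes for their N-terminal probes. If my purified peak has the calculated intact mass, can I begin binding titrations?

Yes, that is enough to begin. The concern with your neighbors' chemistry arises when a 2-pyridinecarboxaldehyde is trusted to pick out the N-terminus of an unprotected protein. On the cytochrome CjX183-D, those reagents add further labels that remain after dialysis, even though the protein has no lysine. Their labels can also detach with time, as they do from warm RNase A. That is why someone using them on a new protein counts labels after cold dialysis and again under working conditions.

Your dye goes on by ordinary amide coupling while the side chains are still protected. No pyridinecarboxaldehyde touches the chain, the protecting groups direct the dye to the terminus, and the resulting amide is stable in normal binding buffers. You therefore have no reason to add their dialysis series or screen alternative reagents.

Finish the coupling, wash and cleave as you normally would, and collect the HPLC peak. When its mass matches, determine the concentration, store the probe away from light, and run your titrations.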